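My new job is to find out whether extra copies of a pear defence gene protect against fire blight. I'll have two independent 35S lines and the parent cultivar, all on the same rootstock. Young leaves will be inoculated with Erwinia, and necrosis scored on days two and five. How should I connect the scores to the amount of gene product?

The supposed cause here is made by the tissue under attack. When a challenge can alter the dose being tested, a value taken beforehand may not be the dose that acted.

Output from 35S can decline in Erwinia-infected pear, and the parent might induce its own copy. Either would narrow the gap, so I could dismiss a useful gene. Findings on 35S during infection are mixed across labs, however, and for these lines it's only a suspicion.

To settle it, I'll harvest inoculated leaves as I score them on both days, with time-matched mocks and an untreated baseline for all three genotypes. I'll quantify total transcript and protein using references validated in infected pear. Infected over mock will give each line's retention. Infected line over infected parent will give the overexpression value to set against that day's necrosis.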